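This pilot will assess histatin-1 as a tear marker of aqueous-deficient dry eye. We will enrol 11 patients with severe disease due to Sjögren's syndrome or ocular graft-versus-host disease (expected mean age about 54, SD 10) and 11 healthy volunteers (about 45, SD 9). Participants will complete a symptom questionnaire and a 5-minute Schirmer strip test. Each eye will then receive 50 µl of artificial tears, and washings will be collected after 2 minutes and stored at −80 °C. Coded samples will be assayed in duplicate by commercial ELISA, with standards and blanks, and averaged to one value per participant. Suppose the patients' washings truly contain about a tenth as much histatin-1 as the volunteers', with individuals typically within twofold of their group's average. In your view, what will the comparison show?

Let's put the numbers on a log scale. A tenfold difference is 1.0 log unit, and twofold individual scatter is roughly 0.3. With 11 people per group, the standard error of the difference is about 0.13, so our gap is nearly eight standard errors. Ordinary ELISA imprecision would barely affect that.

Could age explain it? Our patients are about nine years older, and lacrimal secretion does decline with age. But histatin-1 would have to halve roughly every three years to produce this gap. With an age SD of nine or ten years, we would then see about tenfold scatter within each group, where we have only twofold. Age can contribute only modestly.

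We should also consider the wash. Adding 50 µl dilutes a dry eye's small tear volume more than a healthy eye's. Rough volumes of 2 and 7 µl would give a threefold difference by themselves. That could be a real part of the gap, but our assumed tenfold difference is already in the washings. It limits what we can say about undiluted tears without changing this comparison.

We should therefore see clearly lower histatin-1 in the patients' washings, at about a tenth of the volunteers' level, with little overlap and a p value very likely below 0.001. A rough 95% interval would run from fivefold to twentyfold lower. That would support histatin-1 in tear washings as a candidate marker of severe aqueous-deficient dry eye.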